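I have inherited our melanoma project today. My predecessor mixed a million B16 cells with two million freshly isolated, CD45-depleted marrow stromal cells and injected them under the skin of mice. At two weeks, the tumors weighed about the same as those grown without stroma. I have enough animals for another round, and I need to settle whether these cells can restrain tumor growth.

Suppression by fresh marrow stroma can fade as more is added, from clear at one stromal cell per ten tumor cells to slight at equal numbers and absent at two per tumor cell. My next move is therefore to lower the stromal dose. I will keep a million melanoma cells and make 100,000 stromal cells my main comparison against tumor alone. Results elsewhere are mixed, so I will check the pattern with groups receiving one and two million. For now, our negative finding applies only to the dose used.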